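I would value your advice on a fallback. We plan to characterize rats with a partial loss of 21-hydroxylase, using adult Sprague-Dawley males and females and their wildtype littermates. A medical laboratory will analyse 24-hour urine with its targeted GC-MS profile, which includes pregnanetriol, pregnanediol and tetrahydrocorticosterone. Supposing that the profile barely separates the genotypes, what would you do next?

You would be reading one species through a list of another's waste products. Both the substance trapped by a metabolic block and its later conversions can vary between animals, so a nearly normal profile may only mean that the excess is leaving in an unlisted form.

Adult rat adrenals, like those of mice, have little or no CYP17A1, so I would expect progesterone to accumulate. If your rats then hydroxylate it extensively, the medical profile could make a sound model look too mild to keep.

Mice offer a lead. Their established urinary marker in both sexes is tetrahydroprogesterone with three more hydroxyls, probably at 6, 11 and 16, which extrapolation from patients misses. Tetrahydrocorticosterone discriminates only among females, as even healthy males show none. Rats may differ on both counts.

Measure plasma progesterone to confirm the block, and request full scans of methyloxime-trimethylsilyl derivatives, comparing genotypes separately in each sex. The mouse compound should give ions near m/z 683, 652 and 562, but so can tetrahydrocortisol, so ask for whole spectra and retention indices. Pursue any mutant-enriched peak, named or not, and confirm it in a second set of genotyped rats.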